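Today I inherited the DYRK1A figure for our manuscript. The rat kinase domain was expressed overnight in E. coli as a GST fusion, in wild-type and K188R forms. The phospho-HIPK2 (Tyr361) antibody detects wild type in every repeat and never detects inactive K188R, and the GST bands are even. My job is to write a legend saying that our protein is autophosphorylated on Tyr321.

Ordinarily I would name the residue, citing the similar epitope and published use, but neither tests specificity, and K188R loses all its autophosphorylation at once. This antibody also recognizes bacterially expressed Y321F, so an unknown part of our band may come from other tyrosines.

My legend will read: "Anti-phospho-HIPK2 (Tyr361) detected wild type but not K188R at equal loading, indicating tyrosine autophosphorylation. The blot does not identify the residue." I will cite the established Tyr321 mapping separately, include Y321F next time, and request tandem mass spectrometry if our argument needs that site.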